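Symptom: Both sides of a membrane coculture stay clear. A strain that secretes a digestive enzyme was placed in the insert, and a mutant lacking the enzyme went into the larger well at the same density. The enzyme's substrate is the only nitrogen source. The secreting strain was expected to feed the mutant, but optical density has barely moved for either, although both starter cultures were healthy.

Most people first repeat the plate with fresh medium, but that preserves the likely cause. Producers alone pay for the enzyme, while non-producers draw off the released nutrients, even through a membrane.

Calculate the starting non-producer fraction, f = DnVn / (DnVn + DpVp), where D is density, V is volume, and n and p mark non-producers and producers. A well holding four times the insert's volume makes your f 0.8. For Bacillus subtilis on protein, that can stop measurable growth of both strains. Moving producers to the well gives 0.2, where both should grow.

To confirm, set producers opposite cell-free medium. Better growth there implicates the mutant rather than dilution. Also repeat the pairing on glutamate, which should support both strains.

Findings differ between labs, and mixtures of other organisms can catch up with or outyield pure producers. Check yours by varying inoculum ratio and substrate concentration in one fixed layout, since swapping also changes position. Follow every mixture to its plateau before declaring the yield lost.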